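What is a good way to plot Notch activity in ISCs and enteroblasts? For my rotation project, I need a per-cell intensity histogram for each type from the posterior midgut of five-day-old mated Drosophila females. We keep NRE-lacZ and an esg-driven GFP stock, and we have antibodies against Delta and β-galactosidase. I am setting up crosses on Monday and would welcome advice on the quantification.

Cross in E(spl)mβ-lacZ, even if you have to wait for the stock. NRE-lacZ, also called Su(H)GBE-lacZ, misses the low Notch activity of ISCs, so their histogram would mainly show staining noise. The mβ reporter generally labels ISCs weakly and enteroblasts strongly.

Include reporter-free flies, plus reporter flies with Notch RNAi driven by esg-Gal4 under temperature-sensitive Gal80. Move all adults from 18°C to 29°C for up to a week, keeping reporter dosage equal among carriers.

Call small Delta-positive cells ISCs and their GFP-positive, Delta-negative neighbours enteroblasts. Set the exposure for ISCs, adding a cross-calibrated lower one if enteroblasts saturate. Take each cell's mean within an eroded 3D mask, subtract the median of matching reporter-free cells, and plot every value without a positivity cutoff.

The weak ISC signal should disappear with Notch RNAi. It should also be present in normal ISCs with no bright neighbour, which argues against spillover. Linearity has not been established, so avoid reporting the gap between your histograms as a fold difference in Notch activity.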